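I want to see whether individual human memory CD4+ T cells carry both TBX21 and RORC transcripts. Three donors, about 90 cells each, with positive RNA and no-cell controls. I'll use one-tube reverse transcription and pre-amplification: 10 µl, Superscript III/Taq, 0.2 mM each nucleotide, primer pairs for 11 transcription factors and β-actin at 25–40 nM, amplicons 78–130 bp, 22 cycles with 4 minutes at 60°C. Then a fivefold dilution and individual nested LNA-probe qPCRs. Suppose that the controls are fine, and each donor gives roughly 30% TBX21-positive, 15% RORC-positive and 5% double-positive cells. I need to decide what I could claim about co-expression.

Let's follow the transcripts, starting with the cell landing in its tube. Could two cells supply one transcript each? At these frequencies, fewer than roughly one random doublet in ten would pair a TBX21 cell with an RORC cell. We would need about half the wells to hold doublets to explain 5%, which is implausible with ordinary single-cell deposition.

Next come lysis and reverse transcription. Nothing is lost to extraction, but some RNA never becomes cDNA, and a cell with only a few copies may score negative. That tends to hide double positives. Genomic DNA stays in the tube too, so we should confirm that the assays span introns or are negative on cells without reverse transcriptase.

Now the cDNA meets 24 primers. Could β-actin starve the rare targets? Each primer at 25 nM in 10 µl supplies about 150 billion molecules. A rough allowance of 1,000 actin templates, doubled perfectly 22 times, gives four billion products, using about 3% of actin's own primers and a negligible share of the nucleotides. The other targets have their own primers, low concentrations limit dimers, and four minutes is ample for these short products. Competition is unlikely to turn positives into negatives.

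Then we dilute and split. Even one cDNA has become roughly a hundred thousand to a few million copies, so every qPCR receives plenty. The nested primers and probe then discriminate against stray products.

We can therefore claim that a small subset of memory CD4+ T cells contains both transcripts, detected in about 5% of cells in each of three donors. That is four or five cells per donor, so the frequency is approximate and may be an underestimate. Independence predicts 30% × 15%, or 4.5%, so we have co-expression with no evidence of enrichment or mutual exclusion. Claims about both proteins, dual cytokine production or a stable Th1/Th17 lineage would need further measurements.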